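Dear colleague,

A little weighted basket looks sufficient to hold a microneedle patch in a skin sample. Once liquid drug is added, however, the needles can lift out. Nothing is delivered, and the drug gets blamed for being unable to cross skin.

Surface chemists have similar trouble. They confirm that a carbon coating is complete, then deposit a liquid salt to see how it spreads. Large doses can shift the carbon, so they measure droplets on bare support. Both experiments trust an arrangement that the run itself undoes.

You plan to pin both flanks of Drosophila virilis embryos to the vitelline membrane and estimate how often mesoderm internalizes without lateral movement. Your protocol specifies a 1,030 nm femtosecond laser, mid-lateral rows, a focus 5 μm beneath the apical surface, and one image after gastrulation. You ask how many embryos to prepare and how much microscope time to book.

Your pins must survive the furrow's pull as the patch and coating must survive liquid. Any embryo that breaks free and invaginates would inflate your estimate, and more replicates would only make the wrong figure more precise.

You cannot lower the load as the chemists lower their dose, so improve the grip. In melanogaster, anchors made 2–5 μm deep resist at first and later let go, while those made at the epithelium–membrane interface last through invagination. I suspect virilis is similar, but spend your first session filming both depths to find out.

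If the interface holds, use it, and book enough time to record every embryo throughout. Count only those whose kymographs show both rows stationary. There is no established failure rate to borrow, so divide the number you need by the fraction that hold in your pilot, and prepare at least that many.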